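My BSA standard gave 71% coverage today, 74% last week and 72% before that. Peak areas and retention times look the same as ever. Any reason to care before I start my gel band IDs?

No, go ahead with your gel bands. Coverage of 71 to 74% is normal run-to-run variation. Three percentage points of BSA is about 18 residues, or one or two peptides, and borderline peptides come and go depending on which precursors get picked for fragmentation. Steady peak areas and retention times are better evidence that the system is healthy.

I'd only investigate if coverage fell well below your usual range and stayed there on reinjection, or if signal, peak shape or mass accuracy deteriorated.

Run a blank after the BSA so it doesn't carry into your first sample, and inject faint bands before strong ones. Another BSA at the end will help you tell whether any failed ID came from the digest or the instrument.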